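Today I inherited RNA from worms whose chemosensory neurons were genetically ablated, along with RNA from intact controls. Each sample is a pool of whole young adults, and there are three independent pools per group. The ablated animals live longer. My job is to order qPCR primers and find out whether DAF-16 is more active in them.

Ordering only sod-3 and mtl-1 could mislead me. Sensory-defective daf-10 adults largely need DAF-16 for longevity, yet when young they mainly lower its repressed targets and leave those two unchanged. I will add dod-24, dod-17 and T24B8.5 and average −ΔΔCt separately for each direction. Since these genes have other regulators, I will match the food and repeat the ablation comparison in daf-16 and daf-12 nulls, crediting DAF-16 only if its loss significantly weakens the effect. Ablation may behave differently from daf-10, so I will also check genome-wide.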